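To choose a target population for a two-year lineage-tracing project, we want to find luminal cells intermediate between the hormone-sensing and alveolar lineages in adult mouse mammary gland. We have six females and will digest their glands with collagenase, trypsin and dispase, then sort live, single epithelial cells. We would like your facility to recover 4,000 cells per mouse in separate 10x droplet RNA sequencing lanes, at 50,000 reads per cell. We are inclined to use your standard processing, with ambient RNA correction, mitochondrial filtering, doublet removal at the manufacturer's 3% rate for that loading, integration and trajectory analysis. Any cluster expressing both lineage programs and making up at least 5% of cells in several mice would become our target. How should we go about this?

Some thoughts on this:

A cluster expressing both programs could arise in several ways besides a true intermediate. Free RNA from broken cells adds abundant transcripts to other droplets, but it spreads broadly, and ambient correction should reduce it enough that a distinct, strongly mixed cluster is unlikely. Warm digestion induces stress genes, though that alone should not switch on a whole second lineage program.

Two cells sharing a droplet would produce exactly that profile. Chance encapsulation gives about 3% doublets at your loading, and even with equal numbers of the two lineages and no basal cells, only half would pair one of each. That is at most about 1.5%, well below your threshold.

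However, the manufacturer's rate assumes that cells enter droplets independently. Hormone-sensing and alveolar cells are neighbors joined by junctions, and some tight pairs can pass a singlet gate. Even perfectly sorted cells need not stay single. As they settle, are pelleted and wait for loading, they touch, restore adhesion proteins and catch on DNA from dying cells. If 15% of recovered barcodes came from such pairs and a third joined the two lineages, you would have your 5% cluster. Removal capped at 3% could leave much of it behind, and shared handling would reproduce it across mice. Trajectory analysis would then place it neatly between its two sources. I am confident this can happen, although its frequency in your preparation is unknown.

I would run the six lanes, but treat any mixed cluster as provisional, with two precautions. First, count pairs under a microscope immediately before loading, and use that count plus the chance rate to guide doublet removal. Second, require multiplex RNA staining in intact gland sections to show markers of both programs, such as Esr1 and Foxa1 with Elf5, within one membrane outline containing one nucleus. Commit the two years only once you have seen those individual cells in tissue.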